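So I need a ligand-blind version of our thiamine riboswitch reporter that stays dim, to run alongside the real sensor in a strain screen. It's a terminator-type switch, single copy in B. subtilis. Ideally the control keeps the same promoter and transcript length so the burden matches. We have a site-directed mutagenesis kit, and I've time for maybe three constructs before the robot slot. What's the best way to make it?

I'd disable the antiterminator with a few substitutions, leaving the terminator intact. A typical thiamine riboswitch terminates when TPP binds, so the obvious ligand-blind mutant, a broken binding pocket, would be stuck bright. To stay dim, yours needs the terminator to form regardless of ligand.

Fold the leader in RNAfold or Mfold, both whole and truncated before the terminator's 3′ arm, to find the antiterminator. Then change three to five bases in its upstream strand, choosing positions outside the terminator stem and U-tract, since flipping several terminator pairs can cause leak even with pairing preserved. The upstream strand often overlaps the aptamer, which is fine for this control. Refold to check that you haven't created a new competing helix. Substitutions preserve the promoter and length, and the control will make mostly short transcript, just like the repressed sensor.

I'd use two constructs for different antiterminator mutations, since folding predictions can miss. For the third, combine your better design with a substitution in the conserved pyrimidine-binding bulge (J3/2), which should remove any residual TPP response. Build them in parallel, integrate at the same locus as the sensor, and sequence the whole leader.

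Before the robot slot, grow all three beside the sensor and a reporter-free strain in defined medium, with and without about 10 µM thiamine. Use thiamine-free precultures, because carryover from rich medium can make everything look locked off. Pick the one that stays flat and closest to the repressed sensor, ideally still above background so it can reveal strain effects on expression.

If none stays dim, weaken the ribosome binding site, or mutate the chromophore if the reporter is fluorescent. Both preserve length, and a dead chromophore best matches the sensor's translation burden, but it only reports background.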